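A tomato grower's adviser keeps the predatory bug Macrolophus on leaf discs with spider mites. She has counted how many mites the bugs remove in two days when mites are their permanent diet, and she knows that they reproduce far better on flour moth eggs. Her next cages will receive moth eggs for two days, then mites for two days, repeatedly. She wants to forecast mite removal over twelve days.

**1. Can she apply her existing count to each mite period?**

Probably not. That count describes bugs that never get a good meal. After two days of moth eggs, a bug seems able to coast on its reserves and leave most inferior prey alone, even with nothing else to eat. Her count could be two to three times too high.

**2. What should she forecast?**

She should multiply the mite-only count, B, by a suppression ratio, r, initially 0.3. Three mite periods give 3 × 0.3 × B = 0.9B. Twelve days on mites alone give 6B, so halving the time with mites cuts removal to about 15%.

**3. How can she tell whether that ratio suits Macrolophus?**

She must measure it, since it is borrowed from a different predator and prey. She should run both diets for several cycles with equal, surplus mite numbers, starting half the alternating cages on each food. At each swap she counts live mites, notes dead bugs and corrects for losses on predator-free discs. Dividing consumption per mite period by B gives her own r.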